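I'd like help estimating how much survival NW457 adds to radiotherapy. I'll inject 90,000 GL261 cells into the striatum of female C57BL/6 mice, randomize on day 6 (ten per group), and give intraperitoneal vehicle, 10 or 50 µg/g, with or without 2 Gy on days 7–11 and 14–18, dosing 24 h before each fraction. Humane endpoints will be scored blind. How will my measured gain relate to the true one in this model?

If this experiment gave a wrong answer despite sound controls, the first unseen step to examine would be implantation. Reflux or variable engraftment could leave one group with smaller tumors. However, 90,000 GL261 cells normally engraft reliably in C57BL/6 mice, and randomization before treatment prevents starting size from systematically favoring any arm. With a rough doubling time of two to three days, mimicking a one-week gain would require approximately a fivefold or greater difference in typical starting burden between groups of ten. That is unlikely, although chance differences of a day or two are plausible.

A second possibility is that drug toxicity triggers humane endpoints, since blinded scorers cannot distinguish weight loss caused by treatment from that caused by tumor. To hide a benefit, this would have to remove several animals early. The drug-only arms and the timing of weight loss should expose toxicity on that scale, and nothing given suggests it. Recording tumor presence at necropsy would help interpret any early losses.

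The measured gain should therefore be an essentially unbiased estimate of the true gain for this model and schedule, limited mainly by sampling noise. The relevant comparison is each NW457 dose plus radiation against vehicle plus radiation, reported as a survival difference with its confidence interval. As a rough guide, a gain of a week or more should be detectable, whereas two or three days may remain unresolved. The design can proceed as planned.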